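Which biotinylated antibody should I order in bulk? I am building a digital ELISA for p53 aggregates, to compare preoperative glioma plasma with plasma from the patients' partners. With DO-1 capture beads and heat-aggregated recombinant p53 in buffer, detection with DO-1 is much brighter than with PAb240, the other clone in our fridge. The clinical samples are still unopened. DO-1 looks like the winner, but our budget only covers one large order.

That brightness arises because a recombinant aggregate offers many accessible DO-1 sites, and your buffer blank contains no p53 at all. The test never asks the antibody to ignore normal protein. In plasma it must, and native p53 dimers and tetramers have enough sites to bridge two DO-1 molecules. You cannot count on them falling apart, and they are the likely reason that DO-1 detection makes controls look nearly as positive as patients.

PAb240 recognises a site buried in the folded protein. Behind DO-1 capture, it should distinguish your groups far better despite being dimmer.

Before ordering, split plasma from ten or more patients and ten or more partners, collected identically, between the two detectors. Include blanks. For each detector, plot enzymes per bead by group and calculate the area under the ROC curve. Buy the one that gives good discrimination with the partners close to blank.

When you write this up, remember that unfolded monomers may contribute to the PAb240 reading, and that a high value does not identify the tumour type or its TP53 mutation status.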